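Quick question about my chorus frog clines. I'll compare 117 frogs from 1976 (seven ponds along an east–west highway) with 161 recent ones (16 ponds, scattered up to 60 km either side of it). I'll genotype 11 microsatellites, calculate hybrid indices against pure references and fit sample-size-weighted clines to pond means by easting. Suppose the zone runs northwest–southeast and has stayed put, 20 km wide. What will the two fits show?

The difficulty is that easting measures position across a diagonal zone consistently only when ponds share a northing. Your 1976 ponds do, so the highway simply crosses the zone at about 45 degrees, stretching 20 km to about 28 km.

For the recent ponds, every kilometre north moves the zone's centre a kilometre west. Ponds 60 km either side of the highway therefore sample clines whose centres differ by up to 120 km. That is far larger than the zone itself, and weighting by sample size cannot remove it. Having only seven historical ponds adds uncertainty, but should matter much less if they span the transition.

Expect a tidy 1976 cline about 28 km wide and a much broader, noisier recent one, roughly 80 to 120 km if the ponds are evenly scattered. The recent centre will also shift west if your frogs come mostly from the north, or east if mostly from the south. You would see apparent widening, and possibly movement, in an unchanged zone.

Refit both periods against distance perpendicular to the zone, estimating its orientation from the recent ponds' two coordinates. Both should then give about 20 km and the same centre. Recent ponds near the highway provide a useful direct check.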